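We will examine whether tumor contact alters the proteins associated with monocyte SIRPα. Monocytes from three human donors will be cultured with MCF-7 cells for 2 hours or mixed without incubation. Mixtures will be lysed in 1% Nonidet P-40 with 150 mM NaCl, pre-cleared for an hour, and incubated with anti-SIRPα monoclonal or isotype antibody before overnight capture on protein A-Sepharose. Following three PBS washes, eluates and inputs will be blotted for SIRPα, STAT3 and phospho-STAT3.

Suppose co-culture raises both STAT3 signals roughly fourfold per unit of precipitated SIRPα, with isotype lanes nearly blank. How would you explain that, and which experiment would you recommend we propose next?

Let's start with what co-immunoprecipitation assumes. It works most simply in a single cell line, where every protein has one source and little besides the antigen binds the antibody. We have two cell types, and our monocytes carry Fc receptors and respond to plastic.

Could carcinoma STAT3 simply stick to the beads or antibody, or come down with Fc receptors? To explain a fourfold rise, that background would have to supply about three quarters of the co-culture band. A matched isotype would show it, and ours is nearly blank. Direct cross-reaction with the monoclonal is also unlikely, since the unincubated mixture contains the same tumor cells and total STAT3 should change little in two hours.

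Could tumor STAT3 instead join SIRPα after lysis? Overnight capture allows time, but our unincubated mixture has the same opportunity. We would need co-culture to activate tumor STAT3, which then binds efficiently in dilute lysate. That is possible, but less likely than recovery of a complex formed in the monocytes, which supply essentially all the SIRPα.

Finally, adhesion can promote SIRPα phosphorylation, and our baseline skips the two hours in the dish. That may contribute, although adding cells bearing its ligand, CD47, is the more direct explanation for so large a change.

So we would read this as co-culture recruiting STAT3, directly or through a partner, to monocyte SIRPα complexes. Because both signals rise equally, we have more associated STAT3, with no evidence that a greater fraction is phosphorylated. Next we should test CD47 dependence by repeating the pull-down with CD47-depleted and control MCF-7 cells, each against a baseline of cells incubated separately for two hours and combined at lysis. Depletion avoids the Fc receptor engagement that an intact blocking antibody would cause. We expect the rise in associated STAT3 to shrink substantially.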